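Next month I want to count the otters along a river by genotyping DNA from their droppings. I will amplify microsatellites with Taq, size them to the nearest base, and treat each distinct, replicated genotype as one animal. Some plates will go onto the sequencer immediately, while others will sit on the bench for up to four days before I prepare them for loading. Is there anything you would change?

A quick tally might count one otter twice. Taq keeps acting after PCR, and in the Y43CS Y-STR kit, four days on the bench leaves susceptible alleles as clean peaks about one base too long. If the enzyme is adding another base beyond the usual A, your fragments could conceivably acquire it as well, and replicates stored together would agree.

Size one control fresh, then compare untreated and immediately frozen portions after four days at your warmest bench temperature. Until both demonstrably match the original, freeze all waiting plates at −20°C directly after cycling.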